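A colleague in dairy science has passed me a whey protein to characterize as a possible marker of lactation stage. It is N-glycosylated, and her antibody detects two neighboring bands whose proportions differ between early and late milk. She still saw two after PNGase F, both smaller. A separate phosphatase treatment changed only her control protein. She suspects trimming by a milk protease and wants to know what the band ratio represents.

Trimming is plausible in milk, but her results leave phosphate open. She has never dephosphorylated the protein with its N-glycans off, and some doublets disappear only then. The glycans could be masking a small shift, or the phosphate could be inaccessible until the protein is unfolded or stripped. Her control would respond either way. Support for this effect is narrow, and I don't know whether it extends to a native milk protein, so I'll test it.

First, I'll exchange one whey sample showing both bands into a phosphate-free buffer, since milk brings plenty of its own phosphate. I'll include EDTA-free protease inhibitors and omit phosphatase inhibitors.

Second, I'll heat it with SDS and DTT, cool it, and add excess NP-40 so the SDS won't disable the enzymes.

Third, I'll make four equal portions for no enzyme, PNGase F, lambda phosphatase, and both. All will sit through an hour at 37 °C for deglycosylation, then 30 minutes at 30 °C with 1 mM MnCl2 for dephosphorylation. Each enzyme goes in at its own stage. An extra double digest will get inactivated phosphatase.

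Fourth, I'll run them together, choosing the gel percentage for the stripped protein. The lanes that matter most are PNGase F alone and both enzymes, so those go next to each other.

If two bands become one only with active phosphatase, her ratio probably reflects phosphorylation. I'll check that the survivor is about as intense as the pair together, because a protease destroying one form could fool me. Then I'll seek confirmation on a Phos-tag gel of deglycosylated whey.

If the gap remains after both reactions have gone to completion, her trimming idea gains ground, along with O-glycosylation. I'd send each band for mass spectrometry, which could also reveal phosphate that the enzyme couldn't remove.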